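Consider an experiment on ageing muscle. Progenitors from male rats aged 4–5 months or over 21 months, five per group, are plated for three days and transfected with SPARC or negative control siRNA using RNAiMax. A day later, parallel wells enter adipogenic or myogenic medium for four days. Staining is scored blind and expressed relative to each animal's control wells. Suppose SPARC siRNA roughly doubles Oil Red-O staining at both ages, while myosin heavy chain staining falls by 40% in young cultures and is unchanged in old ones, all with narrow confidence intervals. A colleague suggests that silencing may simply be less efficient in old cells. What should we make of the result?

Let's put rough numbers on the colleague's idea. If young cells lost 80% of their SPARC and old cells only 20%, we would expect both responses to shrink with age. Yet parallel wells from the same transfection double their Oil Red-O at both ages, so the siRNA is evidently working in old cells.

Could the fat response saturate? We would need something like 50% knockdown to give the full doubling with no myosin loss, while 80% adds no further fat but cuts myosin by 40%. That is possible, but it requires two conveniently separated thresholds, and the narrow intervals show no hint of a partial response.

Could silencing run out? We stain five days after transfection, and silencing typically lasts roughly five to seven days. Division dilutes siRNA, but myogenic medium slows division and old progenitors generally divide more slowly, so any fading should affect the young cultures first.

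We should therefore read this as an age difference specific to myogenesis: SPARC restrains adipogenesis at both ages, while its support of myogenic differentiation is lost or much reduced in old cultures. Measuring SPARC protein would document the knockdown, but poorer silencing is an unlikely explanation.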